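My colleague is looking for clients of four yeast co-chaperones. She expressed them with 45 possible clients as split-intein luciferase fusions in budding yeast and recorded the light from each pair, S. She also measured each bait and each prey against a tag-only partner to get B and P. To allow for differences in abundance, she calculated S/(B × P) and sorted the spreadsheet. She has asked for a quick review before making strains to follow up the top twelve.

The strains should wait, because the ratio rests on an untested assumption: that background is proportional to B × P. It can rise considerably less steeply. If the log-log slope were two-thirds, for example, each tenfold increase in the product would roughly halve a non-binder's ratio. Her top twelve could then largely reflect poor expression.

I recommend repeating the run with known binders, fresh tag-only controls and several dozen presumed non-binding pairs that cover the same range of products. Co-chaperones have many partners, so she should choose these negatives carefully from unrelated proteins.

She should fit log S = α + β·log(B × P) through the negatives, leaving out the possible clients, whose binding could distort the estimate. The column to sort is observed log S minus the line's prediction. The negatives' 95th percentile gives a cutoff with roughly 95% specificity.

The benefit in yeast needs checking, which she can do by seeing which ranking better separates known binders from held-out negatives. If β comes out near one, her ratio was adequate.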